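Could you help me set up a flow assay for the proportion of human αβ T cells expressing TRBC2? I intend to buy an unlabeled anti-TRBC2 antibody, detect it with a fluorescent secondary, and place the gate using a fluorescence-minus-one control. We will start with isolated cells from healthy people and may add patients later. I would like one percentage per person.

Build the assay around staining both constant chains, because your percentage depends on the clone. With indirect staining of healthy cells, expect nearly two-thirds positive with JX1.1, fewer with SAM.2 (sometimes just over a third), and fewer again with KFN. That order rests on limited evidence and findings differ across labs, so verify whatever you buy. Your fluorescence-minus-one control shows background but cannot expose positives that failed to stain.

1. Combine anti-TRBC2 with the anti-TRBC1 clone JOVI.1, CD3, TCRγδ and a viability dye. Gate live, single CD3+TCRγδ− events.

2. Confirm that JOVI.1 is not weakened by the other antibodies and that every secondary detects only its intended primary.

3. Plot TRBC1 against TRBC2 for several healthy people. Almost all their αβ T cells bear one chain, so you should see two separate clusters with few double negatives or double positives. A believable ratio is not enough.

4. If TRBC1 is well resolved but double negatives are plentiful, suspect undetected TRBC2+ cells. Compare reagents and keep the one with the best separation. JX1.1 leaves just a few percent unassigned. If you cannot change reagent, titration is worth trying, but repeat step 3 to see whether it helped.

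5. Calculate 100 × TRBC2+ cells / all gated αβ T cells. Leave double negatives in the denominator, since restricting it to single positives does not repair an undercount.

6. Validate again before adding patients, where the clone ranking is not established. Both stains matter most there, because TRBC1 alone can produce false dim subsets and some tumors stain for neither chain.

Until the pair passes, use the TRBC1-negative fraction only for healthy samples with two clean TRBC1 peaks, and label it as inferred. Once it passes, report the direct count.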